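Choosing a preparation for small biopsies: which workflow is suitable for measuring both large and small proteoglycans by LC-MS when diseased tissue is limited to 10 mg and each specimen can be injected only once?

I'd use a single guanidine extraction, followed by chondroitinase ABC and trypsin, and measure the unfractionated digest by data-independent acquisition (DIA). This keeps large and small proteoglycans together, including degraded fragments that ion exchange would lose.

Weigh and cryosection the tissue, then extract for 24 to 48 hours at 4 °C in 200 µL of 4 M guanidine hydrochloride, 50 mM sodium acetate, pH 5.8, with protease inhibitors. Spin, save the pellet, and precipitate the supernatant overnight with nine volumes of cold ethanol. Wash, resuspend in 50 mM Tris, 50 mM acetate, pH 8, and add about 50 mU chondroitinase for four hours at 37 °C. Reduce, alkylate, digest overnight with trypsin at 1:50, and desalt.

Inject about 500 ng on a 90 minute gradient, in randomised order. Quantify aggrecan and versican by domain, since disease can remove one end of the protein.

Choose targeted PRM with heavy peptides if you have a short list or need absolute amounts. Anion exchange is worth its losses only if a pilot shows that cellular or blood proteins swamp your targets. Even then, check aggrecan and versican's N-terminal G1 peptides against the crude extract, since losing cleaved G1 can leave them weaker in the high-salt fraction. For heavily fibrotic tissue, digest the pellet too and combine it before injection.

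Rehearse on 10 mg of comparable spare tissue, and run a standard digest just before the biopsies so that a failing spray doesn't cost you a specimen.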